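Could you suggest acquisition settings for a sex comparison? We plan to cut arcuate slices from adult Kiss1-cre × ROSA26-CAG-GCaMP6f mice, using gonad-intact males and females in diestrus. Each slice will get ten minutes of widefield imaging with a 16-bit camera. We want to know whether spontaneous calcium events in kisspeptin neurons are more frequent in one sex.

Use one illumination setting throughout. Lighting becomes awkward in this cross when a study includes gonadectomized mice, whose arcuate kisspeptin neurons are severalfold brighter at rest in slices and may need much less light. All your animals will have their gonads, and intact males and diestrous females need about the same illumination to give a workable image.

On your first slices, choose a power that puts resting cells well above noise and leaves ample room for event peaks. Then lock power, exposure and gain, and count events by the same criteria in both sexes.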